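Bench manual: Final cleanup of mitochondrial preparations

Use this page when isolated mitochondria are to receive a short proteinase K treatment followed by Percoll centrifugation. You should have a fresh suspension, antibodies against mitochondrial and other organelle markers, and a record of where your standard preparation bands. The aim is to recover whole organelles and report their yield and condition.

A rushed report might say that the enzyme destroyed the mitochondria because the customary band has faded. They may be sitting intact one layer down. Proteolysis probably frees them from light membrane fragments that had been keeping them afloat.

1. Pour two gradients with a floor dense enough to retain a displaced band: 2 mL of 50% Percoll under 2 mL of 35% and 4 mL of 25%. Combine stock equally with double-strength buffer for 50% in 0.28 M sucrose, and dilute this with isotonic buffer to avoid osmotic damage.
2. Rinse inhibitors out of the sample so that the enzyme can work. Hold back an untreated share, which will reveal any displacement.
3. Treat for 10 minutes at room temperature, adjusting the dose until surface proteins are cut and intermembrane-space proteins survive.
4. Cool the sample and bring PMSF to 0.5 mM to end the reaction. Add two volumes of cold inhibitor-containing buffer, sediment at 12,000 g for 6 minutes, and resuspend carefully.
5. Centrifuge each share on its own gradient at about 42,000 g for one hour at 4 °C. Swinging buckets keep the layers distinct.
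6. **Seek treated mitochondria at 35%/50% and untreated ones at 25%/35%.** Remove about 2 mL through the wall to bypass overlying debris. Retain the other interface too, since discarding it is irreversible.
7. Thin each fraction with 12 mL of isotonic buffer so that the organelles can pellet, then spin at 15,000 g for 10 minutes.
8. Base yield and purity on mitochondrial and contaminant markers at both interfaces. Base condition on electron microscopy or protease protection, because sinking does not establish damage.

These positions rest on one strain of Acanthamoeba. Other species, or isolates carrying little adherent membrane, may stay put, so follow what your control comparison shows.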